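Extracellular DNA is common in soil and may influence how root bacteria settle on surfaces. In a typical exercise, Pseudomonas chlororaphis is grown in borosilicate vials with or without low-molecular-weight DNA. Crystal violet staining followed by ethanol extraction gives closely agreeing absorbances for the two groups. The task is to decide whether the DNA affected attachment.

Agreement between extracts does not establish agreement in bound dye. A DNA-treated layer may hold back more stain during ethanol extraction, concealing an increase however precise the readings are.

Before interpreting the result, drain the same vials and replace the ethanol with an equal volume of 10% (v/v) acetic acid. Treat every vial, even controls that appear clear. After one hour, measure absorbance at 570 nm against acetic acid, and report both fractions. When ethanol readings match, a larger acid fraction reveals additional bound dye, although it does not by itself prove additional cells.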